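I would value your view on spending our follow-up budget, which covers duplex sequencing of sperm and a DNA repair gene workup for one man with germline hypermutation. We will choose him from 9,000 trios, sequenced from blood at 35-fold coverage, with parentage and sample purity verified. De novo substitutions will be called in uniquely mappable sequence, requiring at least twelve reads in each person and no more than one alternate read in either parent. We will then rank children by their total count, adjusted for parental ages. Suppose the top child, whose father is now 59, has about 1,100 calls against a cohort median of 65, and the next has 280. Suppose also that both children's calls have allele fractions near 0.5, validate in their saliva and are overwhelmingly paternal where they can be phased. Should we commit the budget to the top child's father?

An excess of a thousand calls is far beyond what paternal age could produce. Allele fractions near 0.5 and validation in saliva make sequencing error or a clone in the child's blood unlikely, while the parentage and purity checks exclude the obvious sample problems. I accept that the child carries these variants, mostly on paternal chromosomes.

The evidence that they are new, however, is only that they were missing from the parents' blood. Random failure to sample an allele is rare at this depth and would not single out one father. But what if his blood has lost alleles that his germline retains? Blood clones with deletions or copy-neutral loss of heterozygosity become more common with age. If such a clone dominated his sample, ordinary variants on the lost segment could yield one alternate read or none. Your depth filter would not protect you, since copy-neutral loss preserves coverage and even a deletion leaves about seventeen reads.

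A child who inherited that segment would then show apparently new variants, all heterozygous, present in saliva and paternal. Several megabases could supply the entire excess. Such a dominant clone is uncommon, but so is true hypermutation, and taking the most extreme of 9,000 trios selects for both. You could spend everything sequencing sperm with a normal mutation rate and examining normal repair genes.

Fortunately, the explanations differ in data you already hold. True hypermutation should scatter mostly novel variants across the genome. Loss in the father's blood should concentrate the excess in one or a few segments, largely at known polymorphisms, where he shows a long run without normal heterozygosity. The count alone does not tell me which is likelier, and the child with 280 needs the same scrutiny.

Do not commit yet. Plot both children's calls by position, and inspect their fathers' allele balance and depth across any clusters. Fund the top child's father if the excess is dispersed. If it collapses into a lost segment, choose the second father, provided his child's excess holds up.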